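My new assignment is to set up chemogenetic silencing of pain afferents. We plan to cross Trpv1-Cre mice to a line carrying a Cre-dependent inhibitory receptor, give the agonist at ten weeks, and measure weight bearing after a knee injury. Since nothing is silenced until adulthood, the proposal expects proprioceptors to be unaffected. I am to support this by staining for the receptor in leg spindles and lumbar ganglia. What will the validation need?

The drug determines when silencing happens, but Cre history determines which cells carry the receptor. With constitutive Trpv1-Cre, that history includes the embryo, when some proprioceptors express Trpv1. Waiting ten weeks won't undo their recombination.

In newborn mice these cells supply back muscles and contact the median motor column, largely avoiding the lateral column. Clean leg spindles would therefore say nothing about them. Their subtype is only around a tenth of L3-L4 proprioceptors, so I could overlook them in a few lumbar sections. The adult pattern needs mapping, and the neonatal anatomy tells me where to start.

1. I'll raise Trpv1-Cre; Ai14 mice to ten weeks and count reporter-positive parvalbumin neurons in thoracic and lumbar ganglia, including T6-T9.
2. I'll look for labeled VGLUT1 boutons on ChAT-positive neurons in both motor columns.
3. I'll examine erector spinae for labeled sensory endings alongside the leg muscles.
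4. I'll stain for the receptor in those tissues from the experimental cross, with Cre-negative littermates as controls, because two Cre-dependent alleles need not recombine equally.

If we were killing the cells, my first comparison with littermates would be the numbers of back muscle endings, median column boutons and thoracic neurons. Silenced cells remain in place, though, so normal numbers would be no reassurance here. The receptor's presence in proprioceptors is the evidence I need most.

Could we switch to an adult treatment that depends on current TRPV1? It might spare them, but I can't assume that they turn the gene off after birth. Nor can I say that silencing them would alter stance or gait, as that remains unproven.

I'll complete the map before the behavioral cohort. If back proprioceptors carry the receptor, I'll describe the manipulation as silencing the Trpv1 lineage, state that it includes those cells, and remove the general claim of sparing.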